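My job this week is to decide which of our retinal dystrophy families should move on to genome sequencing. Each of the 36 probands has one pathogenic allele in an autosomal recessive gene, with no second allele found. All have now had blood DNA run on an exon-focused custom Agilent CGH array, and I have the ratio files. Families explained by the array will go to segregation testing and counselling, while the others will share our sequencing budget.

The allocation depends on whether a negative array really is negative. A missing second allele could be one exon under two or three probes. ADM-2 scales approximately with |mean log2 ratio| × √(probe count) / noise, so that allele may scrape past 6 while a long, weak artifact clears 8. Strict calling might hide half the true variants and still make some families look solved. I will work in this order.

1. I will rerun arrays with a derivative log ratio spread of at least 0.3, hoping for 0.2 or better.
2. I will call at threshold 6, using centralization and GC correction. Fuzzy Zero stays off because it also removes real calls.
3. I will collect every interval of two probes or more with an absolute mean exceeding 0.3.
4. I will keep it only if at least a third of its probes reach −0.8 for a loss or +0.5 for a gain, with two required among three. This does the main cleaning, since artifacts rarely approach the single-copy values of −1 and +0.58.
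5. I will inspect each profile, taking special care over uncalled exons in the proband's suspect gene. A second reader and I will rank candidates as likely, possible or unlikely, given adjacent probes and background scatter.
6. I will obtain qPCR confirmation before taking any family off the sequencing list, and reinstate them if both alleles prove to be on the same chromosome.

The filter is not well validated, so first I should compare how many confirmed and refuted calls survive each option, using known single-exon variants among the controls. Compressed true ratios would justify softer cutoffs. Suspected mosaic cases need a separate analysis without these amplitude filters.

One hybridization may miss a fifth to a half of calls, so I will duplicate several samples to gauge our own losses. Families without a confirmed second allele remain eligible for sequencing.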